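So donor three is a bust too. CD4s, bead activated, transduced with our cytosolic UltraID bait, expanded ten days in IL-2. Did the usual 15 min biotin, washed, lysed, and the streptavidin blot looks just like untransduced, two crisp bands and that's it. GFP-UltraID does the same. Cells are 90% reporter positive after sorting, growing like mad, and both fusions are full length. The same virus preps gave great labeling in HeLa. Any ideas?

My best bet is too little biotin for too short a time. An UltraID pulse that works in cell lines can give nothing in expanded human T cells, which may need up to 500 µM and hours of labeling. Their carboxylases may compete for biotin during rapid growth, though that explanation is unproven. GFP-UltraID failing points away from your bait, and the two bands, almost certainly those carboxylases, show that detection works.

I'd hold off on donor four and check three things with the cells you have.

1. Raise dose and time. Wash cells into fresh, warm medium at one million per mL and try 50 and 500 µM biotin for 2 and 16 hours, expecting most from 500 µM overnight. Use normal medium, since biotin deprivation stresses T cells. Use an aqueous stock or match the solvent, and include a lane without added biotin, untransduced cells and HeLa with the same biotin stock.
2. Compare expression by running equal amounts of CD4 and HeLa lysate on one anti-tag blot. Primary T cells often make far less protein from a vector than HeLa, and neither reporter positivity nor a full-length band shows that you have enough. If the CD4 signal is much weaker, label longer, sort the brightest cells, or label 24 to 48 hours after restimulation, since expression tends to fall as activation wanes. If your promoter is CMV, switch to EF1α or MND.
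3. If it stays blank, check that the enzyme is active. Make mild, EDTA-free lysates of both cell types, add 50 µM biotin, 2 mM ATP and 5 mM magnesium chloride, and incubate for 30 to 60 minutes at 37°C. Similar self-labeling per amount of fusion means the enzyme is fine. If only HeLa works, try TurboID in the CD4s.

Blot whole lysate for these tests and look at the fusion's own size first, because self-labeling usually appears before a smear. Take forward the lowest dose and shortest pulse that clearly beat the lane without added biotin, checking that viability, CD69 and cytokine production are unchanged. Wash thoroughly before lysis, since free biotin competes for streptavidin beads.

Two to three hours can be enough for time-resolved work. If only overnight labeling works, it is still usable with a matched GFP control, though you lose time resolution. If nothing works, do discovery in Jurkats and validate in CD4s by proximity ligation.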